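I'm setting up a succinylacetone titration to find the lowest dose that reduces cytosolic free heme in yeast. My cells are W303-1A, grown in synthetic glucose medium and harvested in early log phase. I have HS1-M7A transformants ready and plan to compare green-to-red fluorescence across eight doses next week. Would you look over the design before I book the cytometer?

Your strain matters most here, since W303 carries working HAP1. Its free heme is naturally low despite an adequate supply, so M7A will probably be near its floor before dosing. The often-quoted 20-50% applies to Hap1-defective S288C strains.

Titrate with HS1, which should begin around 70% occupied. Because that number comes from few cultures, first compare both sensors untreated and verify that HS1 has more room to drop relative to noise. Convert ratios to occupancy with (R − R_empty)/(R_full − R_empty), using fully heme-depleted W303 for empty and permeabilized, hemin-saturated W303 for full.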